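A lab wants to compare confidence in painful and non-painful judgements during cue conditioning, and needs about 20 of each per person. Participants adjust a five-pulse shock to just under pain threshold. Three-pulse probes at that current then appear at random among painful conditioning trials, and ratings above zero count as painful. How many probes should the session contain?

Self-set shocks tend to hurt more when imposed. Write the probe rating as target − shortening effect + context shift + noise. With symmetric noise, the painful fraction p exceeds half whenever the shift outweighs both reductions, as it can here. Further self-calibration leaves the shift in place.

Expecting 20 of the rarer judgement requires N = 20/min(p, 1 − p), giving 40 probes at one half but 80 at a plausible three quarters.

The shift is poorly established, so pilot the real sequence to estimate p. If it is high, try two pulses, remeasure, then calculate N.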